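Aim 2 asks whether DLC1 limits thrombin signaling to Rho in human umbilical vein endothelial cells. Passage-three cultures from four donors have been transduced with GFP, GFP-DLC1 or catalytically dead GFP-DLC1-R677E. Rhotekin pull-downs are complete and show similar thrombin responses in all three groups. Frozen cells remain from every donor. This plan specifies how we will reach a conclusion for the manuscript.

Reporting "no inhibition" now could be a false negative, because DLC1 can silence basal Rho while total RhoA-GTP still climbs. We will therefore add the active-Rho relocation sensor dT-2xrGBD to each group and record the basal membrane by total internal reflection fluorescence microscopy. Our endpoint is background-subtracted footprint intensity 2 minutes after thrombin, divided by the same cell's prestimulus mean and summarized per donor. A flattened DLC1 response beside two rising controls will support local inhibition. Since the effect size is poorly established, a pilot will determine cells per donor.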